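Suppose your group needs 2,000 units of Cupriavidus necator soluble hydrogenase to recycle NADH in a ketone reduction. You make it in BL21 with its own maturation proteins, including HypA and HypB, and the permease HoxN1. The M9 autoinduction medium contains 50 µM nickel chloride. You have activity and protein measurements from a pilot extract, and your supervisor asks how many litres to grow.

The arithmetic is easy: divide 2,000 by the units recovered per litre, which is specific activity times milligrams of extract protein per litre. But use that pilot, and you may grow far more culture than necessary. In a permease strain making this enzyme, 25–100 µM nickel can depress both activity and growth.

So settle the dose before the volume. Set up triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM, harvest and lyse them alike, and measure growth and specific activity. Take the lowest concentration that achieves peak activity, and calculate your litres from those cultures.

Expect about 1 µM to be enough, as it generally is even without HoxN1. Keep the permease, though. It roughly doubles or triples activity, which added nickel cannot do. Higher doses help when HypA and HypB are missing, and then only partly.

Why not simply write down 1 µM? Because findings are mixed. This organism's regulatory hydrogenase, induced with IPTG, can benefit from 100 µM even with a transporter, and that difference remains unexplained. Check your own strain.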